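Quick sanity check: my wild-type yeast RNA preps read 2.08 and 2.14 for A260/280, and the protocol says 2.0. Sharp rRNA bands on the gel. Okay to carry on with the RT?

Yes, carry on. Ratios of 2.08 and 2.14 are normal for clean RNA, and the 2.0 in the protocol is only a guide. The reading moves a little with pH and the blank, and sharp rRNA bands show that the RNA is intact.

Neither check rules out genomic DNA, so treat with DNase if you haven't already, and include a no-RT control, particularly as most yeast genes have no intron for primers to span. Use the same amount of RNA in each reaction, typically 0.5 to 1 µg in 20 µl, and freeze the rest in aliquots at -80°C.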